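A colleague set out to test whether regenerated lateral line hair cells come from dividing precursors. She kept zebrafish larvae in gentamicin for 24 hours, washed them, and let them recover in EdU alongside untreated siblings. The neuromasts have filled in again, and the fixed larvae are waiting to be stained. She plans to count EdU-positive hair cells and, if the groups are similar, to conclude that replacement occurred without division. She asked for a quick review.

Similar counts would not support that conclusion, because the EdU may have arrived too late. Regeneration begins as hair cells die, and the usual burst of proliferation, around 12 to 21 hours after injury, would fall inside her drug treatment. A precursor that completed DNA synthesis then can yield hair cells with no label. Meanwhile, her controls incorporate EdU as they grow. Even a severalfold difference could vanish.

She should repeat the experiment with 500 µM EdU present throughout the 24 hours of 200 µM gentamicin, using 4-day-old larvae and giving controls only EdU. A 48-hour chase in plain medium follows. She can then stain for EdU, nuclei and otoferlin and average double-positive counts from the same neuromasts within each larva. Fixing a subset at washout will let her calculate regrowth as the final count minus that group's washout mean.

Her existing samples are still worth staining for comparison. This failure is only sparsely documented, its explanation is inferred, and some division may well continue after the drug is removed.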